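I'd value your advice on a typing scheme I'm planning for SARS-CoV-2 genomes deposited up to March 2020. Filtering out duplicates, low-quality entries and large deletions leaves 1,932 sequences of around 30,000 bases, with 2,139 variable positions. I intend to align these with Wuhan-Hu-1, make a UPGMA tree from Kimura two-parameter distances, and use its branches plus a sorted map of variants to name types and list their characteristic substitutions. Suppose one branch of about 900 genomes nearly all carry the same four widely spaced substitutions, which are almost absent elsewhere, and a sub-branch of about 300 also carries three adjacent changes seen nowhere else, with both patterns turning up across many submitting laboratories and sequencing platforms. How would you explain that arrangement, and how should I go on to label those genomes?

Let's start with how much change we have. At roughly two substitutions per genome per month, over three or four months, typical pairs differ at around ten sites in 30,000. That distance, about 0.0003, is far from saturation, so the Kimura correction does almost nothing. The 2,139 variable positions must be mostly rare variants, against which changes shared by hundreds of genomes stand out.

Could UPGMA have manufactured the groups? It assumes that all tips are equally distant from the root, whereas our sampling dates and chance differences spread them by several substitutions. That can misplace individual genomes, the root and branches supported by one change. But we can see the four substitutions together in 900 genomes directly in the alignment, without any tree. Independent origins would require the same four sites to change together repeatedly, while scarcely changing in the other thousand genomes. Common descent explains this far more easily.

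Could we be seeing a shared sequencing error? Four distant sites would have to fail together across laboratories and platforms, which is very unlikely. The three adjacent changes may well be one mutational event, so we should count them as one marker, but their confinement to one background across platforms supports inheritance.

We therefore have a lineage and its nested descendant: an ancestor accumulated four substitutions, and one descendant later acquired the triplet. These are probably C241T, C3037T, C14408T and A23403G (spike D614G), followed by GGG to AAC at 28881–28883, corresponding to B.1 and B.1.1. After confirming the coordinates, we can label all 900 as one type and the 300 as its subtype, leaving about 600 with the parent label alone. We should define labels by those substitutions and flag genomes with missing or conflicting calls as provisional. The group sizes reflect sampling and spread, and do not by themselves show a fitness advantage.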